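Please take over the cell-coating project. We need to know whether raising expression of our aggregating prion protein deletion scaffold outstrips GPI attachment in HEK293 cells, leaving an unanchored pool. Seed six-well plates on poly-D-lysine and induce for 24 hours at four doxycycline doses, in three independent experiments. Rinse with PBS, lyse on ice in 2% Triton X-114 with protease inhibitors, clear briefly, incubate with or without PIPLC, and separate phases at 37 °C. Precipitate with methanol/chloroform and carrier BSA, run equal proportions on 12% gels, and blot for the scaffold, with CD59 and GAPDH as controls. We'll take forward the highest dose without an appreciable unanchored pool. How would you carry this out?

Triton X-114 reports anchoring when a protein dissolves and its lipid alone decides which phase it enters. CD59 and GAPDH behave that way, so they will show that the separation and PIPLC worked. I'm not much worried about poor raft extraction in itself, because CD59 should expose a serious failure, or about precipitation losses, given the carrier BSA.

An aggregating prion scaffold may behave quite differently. Would its lipid still decide the phase if the protein were clumped? An aggregate small enough to survive brief clearing could bury its anchors, leaving a water-facing surface that keeps it aqueous. Fully anchored scaffold would then look unanchored, and PIPLC could not expose the mistake because the material is already in the phase it would move to. Aggregation probably rises with expression, so this could mimic saturation of GPI attachment and make us reject a good dose while both controls look perfect.

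The aggregates must therefore come apart before the first separation, since treating only the detergent phase would miss them. A denaturant could also disable PIPLC, but the separation lets us remove it while retaining the anchored protein.

I would make two changes. First, I would treat lysate with 3 M guanidine for 45 minutes, dilute with Triton X-114 buffer and separate, blotting that aqueous phase beside a native one. Second, I would dilute the recovered detergent phase to about 0.04 M guanidine before digesting and separating again, confirming that CD59 shifts. I would take forward the highest dose with little scaffold still aqueous after denaturation and clear PIPLC-dependent loss from the detergent phase.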